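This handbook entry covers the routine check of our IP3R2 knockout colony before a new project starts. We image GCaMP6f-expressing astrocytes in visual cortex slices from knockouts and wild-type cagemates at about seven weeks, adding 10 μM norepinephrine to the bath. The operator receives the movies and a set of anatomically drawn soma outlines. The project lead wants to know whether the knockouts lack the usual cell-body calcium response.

Expecting silence is risky in the ventral tegmental area, where knockout somata can keep a modest plateau that a yes-or-no score treats as a full response. Findings there vary between labs, even for wild types, and need local verification. Our slices are cortical, and cortical somata rely heavily on IP3R2, so use the standard tally.

1. Keep every outlined cell, because dropping quiet ones inflates the responding fraction.
2. Convert traces to (F − F0)/F0 using resting fluorescence as F0, which adjusts for differences in brightness.
3. Examine the minute after the drug reaches the tissue, so that all cells get equal time to react.
4. Call a cell positive if it rises four standard deviations above its resting mean, which excludes most noise.
5. Score wild types first, because a failed drug delivery would also leave knockouts flat.
6. Compare positive fractions by mouse, since cells from one animal are not independent.

If wild types respond broadly and knockouts rarely do, record the expected loss of somatic responses and start the project.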